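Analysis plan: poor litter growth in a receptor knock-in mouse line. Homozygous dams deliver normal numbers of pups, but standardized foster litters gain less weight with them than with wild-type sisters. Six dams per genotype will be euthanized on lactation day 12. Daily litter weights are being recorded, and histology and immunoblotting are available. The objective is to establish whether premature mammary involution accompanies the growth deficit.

Most investigators would begin by staining the inguinal #4 gland alone. That risks a false negative, because thoracic #3 can involute in a dam whose #4 markers remain normal. Both positions are therefore designated primary samples.

Teat use and pup mortality will be recorded, and all pairs photographed in place. Glands #3 and #4 will be weighed and processed separately, with right sides fixed and left sides frozen after removal of adhering muscle or lymph node. Small or unsuckled glands will not be excluded or replaced.

Endpoints at each position are alveolar abundance, nuclear density, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Each will be modelled as genotype + position + genotype × position, with a random intercept for dam. Genotype contrasts will be reported by position, and any regional claim will require the interaction.

Alveolar loss with increased pSTAT3 and cell death and decreased pSTAT5 at either position will count as involution, interpreted against the suckling records. Negative findings will name the glands examined. Because regional discordance is documented in only one line, neither position is presumed more vulnerable.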